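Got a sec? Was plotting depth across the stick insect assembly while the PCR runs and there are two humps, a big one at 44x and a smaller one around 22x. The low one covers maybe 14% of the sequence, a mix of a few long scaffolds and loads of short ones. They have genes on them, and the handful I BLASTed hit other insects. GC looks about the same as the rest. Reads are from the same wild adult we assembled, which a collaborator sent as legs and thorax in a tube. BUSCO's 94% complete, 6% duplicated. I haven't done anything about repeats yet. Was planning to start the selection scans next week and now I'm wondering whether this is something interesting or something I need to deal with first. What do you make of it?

My bet is that you have a male's X chromosome on the long scaffolds, plus uncollapsed haplotypes on many of the short ones. Male stick insects usually have a single X, giving half depth, while 6% duplicated BUSCOs suggests some regions assembled twice. Both affect selection scans, but sorting them out should take only a day or two.

1. Ask your collaborator the animal's sex. A female would rule out the X explanation and make haplotypes the main suspect.

2. Align the assembly to itself with minimap2. Haplotigs will match another scaffold over most of their length, with both copies near 22x and often sharing duplicated BUSCOs. X scaffolds should have no such partner outside repeats.

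3. Confirm the X by mapping a known female, if you have one, since those scaffolds should rise to full depth. Otherwise, align to a chromosome-level stick insect genome, such as Timema.

Remove haplotigs with purge_dups, checking that it spares the X, rather than filtering on depth alone. After remapping and rerunning BUSCO, duplication should fall while completeness barely moves.

Then mask repeats, call the X as haploid in males, and scan it separately, because its diversity and differentiation have different baselines. Leave any unresolved scaffolds out of the first scan.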